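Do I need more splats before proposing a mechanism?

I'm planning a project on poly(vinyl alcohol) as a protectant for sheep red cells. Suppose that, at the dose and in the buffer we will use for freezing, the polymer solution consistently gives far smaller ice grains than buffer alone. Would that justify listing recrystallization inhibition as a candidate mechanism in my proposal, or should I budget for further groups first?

That would justify it, and you can budget for the ordinary comparison.

Further groups are needed when a protective additive seems to do nothing in buffer and someone is about to cross inhibition off. Sodium hyaluronate is the cautionary example, since it appears inactive by itself yet limits grain growth in the company of sheep red cells. In that situation, you would compare additive plus cells with buffer plus cells before deciding.

You are describing strong inhibition at your working dose in your working buffer. There would be no negative result to recheck, and you only want to keep the mechanism under consideration.

Make at least three independent preparations each of polymer solution and buffer. Drop 6 μL portions from about 1.5 m onto a −78 °C slide, give them 20 minutes at −8 °C, and compare the average size of the ten largest grains per field. Finer ice doesn't by itself explain better survival, so "candidate" is the right word. If the difference is as large as you suppose, put it in the proposal and move on to the freezing experiments.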